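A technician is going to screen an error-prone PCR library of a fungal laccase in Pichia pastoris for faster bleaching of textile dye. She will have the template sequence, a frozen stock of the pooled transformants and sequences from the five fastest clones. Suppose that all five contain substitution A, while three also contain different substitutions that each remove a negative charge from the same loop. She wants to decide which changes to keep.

**1. Why is it too soon to rank A first?**

In libraries made this way, a mutation can be widespread before screening begins, so she needs to find out whether A was. If A is neutral and starts at frequency f, five independent hits all contain it with probability f^5. For f = 0.95, that is about 77%, regardless of their other differences.

**2. Which material will help her most, and how?**

The frozen pool will, because the template sequence does not show what proportion of transformants carry A. She should plate it without the dye screen and sequence about four random colonies. Seeing A there makes it probable background, while its absence keeps it in the running.

**3. If those colonies carry A, what should she build?**

The loop substitutions come first, given their shared location and chemistry. She should test each, and A, singly against a sequence-verified parent. Any loop change that fails should be retested in a parent containing A, which it might need. She should keep changes that bleach faster than the matching parent.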